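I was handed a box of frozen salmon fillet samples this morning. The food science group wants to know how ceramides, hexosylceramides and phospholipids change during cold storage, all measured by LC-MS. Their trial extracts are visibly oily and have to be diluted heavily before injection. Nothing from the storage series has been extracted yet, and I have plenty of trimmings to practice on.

I need to get rid of the oil, and hexane against aqueous methanol will do that. My reflex would be 95% methanol, but I have to ask where each target goes. Phospholipids and hexosylceramides will stay in the methanol. Plain ceramides are only weakly polar and behave more like cholesterol, so added water drives them toward the hexane.

That makes water my main decision. Taking dry methanol as the reference, I should expect to give up around a quarter of the ceramide signal at 2% water and over half at 5%, with no shelter for shorter chains. Dry methanol lets some oil through, while 2% already clears most of it. I will start at 2%, measuring 2.0 mL of water into a flask and making it up to 100 mL with anhydrous methanol.

I will add a standard for every class, deuterated ceramide included, to about 3 mg of fillet before extraction. The dried extract gets 2 mL of hexane and 1 mL of my mixture, three 30-second vortexes and a five-minute spin. I will keep the top layer aside, blow down the bottom one with nitrogen at 30°C, and dilute it less than the oily extracts required. Standards will fix the arithmetic, but only retained ceramide gives me peaks.

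My expectations come from limited work on mouse tissue, so the trimmings go first. I will partition a pooled extract at 0%, 2% and 5% water, three tubes each, and measure both layers. After correcting for dilution and response, I get the methanol fraction f by dividing the methanol amount by the sum of both. I want standards that match the native lipids and the lowest water level that controls the oil.

If ceramides remain weak, I can back-extract the hexane with fresh methanol phase. Two equal extractions should recover 1 − (1 − f)², though I must recheck triglycerides. Another hexane wash would probably just lose more ceramide.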